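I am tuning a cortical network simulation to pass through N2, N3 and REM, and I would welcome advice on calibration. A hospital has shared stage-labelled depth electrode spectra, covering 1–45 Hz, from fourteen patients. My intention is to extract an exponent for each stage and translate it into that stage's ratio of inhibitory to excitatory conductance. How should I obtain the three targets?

Intracranial spectra in these stages differ mainly in where they bend, while the falloff beyond the bend stays almost constant. A lower bend steepens a fitted straight line, so your conversion could build in an inhibition change that the recordings do not establish.

Fit each spectrum with peaks plus log10 P = b − log10(k + f^χ). Make the knee frequency, k^(1/χ), your main calibration target, flagging estimates beyond the fitted band. N3 should sit well below the others, whereas any gap between REM and N2 is uncertain. Begin with one shared χ. Do not impose the N3 maximum familiar from broadband slopes or the REM maximum often seen at 30–45 Hz.

Support for a shared exponent is still preliminary, so check your patients' differences against an equivalence margin set beforehand. Also refit with k = 0. If that exponent climbs as the knee drops while χ holds steady, your simulation needs to reproduce a knee shift.

Finally, process simulated signals identically and tune them to match the three knees. A match alone will not identify a conductance ratio.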